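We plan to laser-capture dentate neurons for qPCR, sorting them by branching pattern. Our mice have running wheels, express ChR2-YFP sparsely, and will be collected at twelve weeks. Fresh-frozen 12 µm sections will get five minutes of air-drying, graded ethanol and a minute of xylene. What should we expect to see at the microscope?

You'll be reading a marker after wrecking the structure that carries it. Markers often outlive their carriers, because only a small piece has to remain. Detergent meant to destroy extracellular vesicles can even raise their immunoassay signal, probably because the fragments keep their surface proteins.

Your cells will be ruined too, but their YFP is joined to a channel threaded repeatedly through the membrane. Predicting darkness would send you to a nuclear reporter and cost you the branches.

Expect visible somata and dendrites. Soluble reporters vanish with this drying, though anyone needing only somata should first pilot their tdTomato or EGFP with fresh embedding and sections kept frozen until rapid dehydration. For branching, stay with your fusion. Aim for about 10% labelling, confirm on one unfixed, fully processed slide, and capture promptly at 40× before it bleaches.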